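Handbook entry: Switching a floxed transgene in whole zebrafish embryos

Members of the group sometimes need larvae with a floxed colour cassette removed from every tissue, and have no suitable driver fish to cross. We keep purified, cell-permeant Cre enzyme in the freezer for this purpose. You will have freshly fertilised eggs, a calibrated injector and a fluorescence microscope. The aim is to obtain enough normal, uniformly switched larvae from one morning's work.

1. **Use 1 ng of TAT-Cre per embryo, or 2 ng if unsure.** An mRNA-sized dose of 50–100 pg does nothing visible, probably because protein is never replenished by translation. Half a nanogram gives mostly mosaics, while 10 ng costs about half the embryos.
2. **Load 1 µg/µL for a 1 nL injection.** Dose in ng divided by volume in nL gives µg/µL. Check the lot's concentration, since stocks can be tenfold stronger, and dilute in ultrapure water on ice that morning.
3. **Inject two carriers per larva wanted.** About two thirds end up healthy and fully converted. Double the eggs if only half are carriers.
4. **Inject into the cell at the one-cell stage.** Filling the chorion does not work.
5. **Score at four days beside uninjected and mock-injected siblings.** Require even new colour and no original colour, since mosaics show both. Double the dose if healthy mosaics predominate, and reduce it if damage clearly exceeds controls.
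6. **Compare 0.5, 1, 2 and 5 ng for new lots or loci.** Experience covers only one lot and reporter, so choose your highest yield.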